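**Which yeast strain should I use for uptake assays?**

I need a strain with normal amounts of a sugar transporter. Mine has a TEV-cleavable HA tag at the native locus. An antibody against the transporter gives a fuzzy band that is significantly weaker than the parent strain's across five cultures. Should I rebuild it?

**Best answer**

Comparing untreated extracts assumes that both forms are detected equally, but even a small tag can smear a band and make normal levels look low. Before rebuilding, incubate undenatured extracts of both strains with and without TEV. Confirm complete tag removal, then blot all four conditions together with your transporter antibody. The parent's signal should be unaffected by the enzyme. Judge abundance from the digested samples, dividing the mean normalized tagged signal by the parent's. A ratio near one means the shortfall came from detection, whereas a low one suggests real loss.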